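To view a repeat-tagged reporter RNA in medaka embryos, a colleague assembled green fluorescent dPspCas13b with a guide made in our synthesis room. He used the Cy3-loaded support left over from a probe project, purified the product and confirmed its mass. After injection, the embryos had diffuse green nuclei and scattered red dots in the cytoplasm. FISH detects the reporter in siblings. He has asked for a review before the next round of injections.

Most people would first inject more protein, then try another spacer or ortholog. Extra dPspCas13b tends to add background, however, and a new guide made on that support would inherit the same likely fault.

A dye-loaded support places Cy3 at the 3′ end. PspCas13b guides run 5′-spacer-repeat-3′, so his dye is attached to the direct repeat that the protein needs to recognize. This can abolish labeling, possibly by disturbing folding or binding. A correct mass does not show function, and red cytoplasmic dots can be nonspecific.

1. Keep the spacer and move the dye, which is the change that matters most. Specify 5′-Cy3-spacer-repeat-3′-OH with no modifications in the repeat. Cy3 on the spacer can itself improve contrast over plain RNA. If he later uses RfxCas13d, the free spacer end will be 3′.

2. Decide whether to add 2′-O-methyl phosphorothioate to the first three spacer nucleotides. It is optional with Cy3 and sufficient if he needs no dye.

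3. Synthesize on an ordinary support. Couple Cy3 as the last phosphoramidite and deprotect mildly, or react its NHS ester with a 5′ amino linker. Purify by HPLC.

4. Preassemble about 5.6 µM protein with 8.4 µM guide. Inject about 1 nL at the one-cell stage, including any reporter plasmid at 50 ng/µL. These are zebrafish amounts and serve as starting points.

5. Inject siblings with unmodified and non-targeting guides. Score nuclear puncta in the green channel, leaving out the larger nucleolar aggregates, and confirm them by single-molecule FISH.

6. Titrate for signal-to-noise. About a third as much guide may be enough.

The warning rests on a single dye, guide and ortholog in zebrafish, so it needs checking in medaka. Including his remaining 3′-labeled guide in the pilot will show whether dye position explains the failure.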